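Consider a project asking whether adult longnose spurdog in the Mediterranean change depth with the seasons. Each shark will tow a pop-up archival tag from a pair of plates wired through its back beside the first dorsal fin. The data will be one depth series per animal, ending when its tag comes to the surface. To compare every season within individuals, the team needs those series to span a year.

A series lasts only while its wires hold. Swimming produces drag, the wires transfer it to tissue, and thin muscle gradually yields. In common spurdog, wires can exit after roughly six to seven months. A year therefore calls for one wire in firmer tissue.

It follows that the plates belong forward, with the front wire through the cartilage at the first dorsal spine's base. Dissect an equally large carcass to find a route missing the hard spine and vertebrae. Support is slight even in common spurdog, and longnose are untested, so check recaptures for migration.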